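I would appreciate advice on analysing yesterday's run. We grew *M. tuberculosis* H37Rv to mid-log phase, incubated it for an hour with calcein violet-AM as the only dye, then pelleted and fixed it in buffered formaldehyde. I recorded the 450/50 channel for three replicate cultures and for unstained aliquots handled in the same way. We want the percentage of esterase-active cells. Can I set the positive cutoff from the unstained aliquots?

Yes, set the cutoff from your unstained aliquots and count the events above it. Unstained controls become misleading when Sytox green is also in the tube. Live cells then acquire background green fluorescence and can be scored as damaged, so that boundary has to follow the stained live cluster. Your samples contain calcein alone, which leaves no Sytox boundary to misplace, and unstained cells are the proper reference for calcein.

Apply the same scatter gate to every file to select bacteria and exclude debris and obvious clumps. Place the threshold at the upper edge of the unstained histogram, for example at its 99th percentile, and carry it unchanged to the stained samples. For each culture, divide positive events by gated events and multiply by 100. Report the mean and spread of the three values.

Expect the great majority to be positive, and apply no correction for uptake or fixation, because calcein loads well and survives formaldehyde. Keep your description of the cells as esterase-active, since this stain does not establish that they can form colonies.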